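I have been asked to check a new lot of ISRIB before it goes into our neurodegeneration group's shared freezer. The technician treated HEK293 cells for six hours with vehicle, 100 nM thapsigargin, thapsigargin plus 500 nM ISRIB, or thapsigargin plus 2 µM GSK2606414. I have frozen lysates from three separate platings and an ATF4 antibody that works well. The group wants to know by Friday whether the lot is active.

The usual approach is to blot for ATF4 and take a fading band as evidence of active ISRIB. Its flaw is that it can condemn good drug when the cells are neurons. In primary rat cortical neurons at these doses, ISRIB can partly restore translation while leaving ATF4 nearly intact, although a PERK inhibitor suppresses it. Reports are mixed across labs, so anyone using neurons should check both outputs in their own cultures.

My lysates are from HEK293 cells, where this treatment blocks ATF4 induction. The ordinary blot will answer the question, and I need neither cell-type staining nor a translation assay.

First, I will load equal protein, keeping all four conditions from each plating on one gel. I will probe for ATF4, choose an unsaturated exposure, subtract background, and normalize each band to total protein in its lane.

Second, I will confirm that thapsigargin raised ATF4 well above vehicle, since there must be an induction to reverse. The PERK inhibitor GSK2606414 should bring it back down, showing that the signal can be suppressed.

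Third, I will calculate the fraction reversed for each plating as (thapsigargin − thapsigargin with ISRIB)/(thapsigargin − vehicle). A value near one means a return to baseline, and a value near zero means no effect.

Finally, I will pass the lot if ISRIB consistently removes most of the induction. If the band stays strong while the controls behave, I will check the dilution and repeat beside a trusted lot, because in these cells that result is a real reason to doubt the stock. My report will name the cell line and doses so that the next user knows what was tested.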